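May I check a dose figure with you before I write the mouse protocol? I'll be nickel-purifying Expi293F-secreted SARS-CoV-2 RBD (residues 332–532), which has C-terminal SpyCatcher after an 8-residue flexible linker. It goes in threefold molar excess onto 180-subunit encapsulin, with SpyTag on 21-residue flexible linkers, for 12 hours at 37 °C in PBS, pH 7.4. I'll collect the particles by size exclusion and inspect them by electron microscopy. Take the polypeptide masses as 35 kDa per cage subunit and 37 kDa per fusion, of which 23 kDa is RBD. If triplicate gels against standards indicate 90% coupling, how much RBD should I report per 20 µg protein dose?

Your gel responds to protein that has shifted into the covalent cage–fusion band, so the first question is whether anything else could pass for bound RBD. With a threefold excess, about 2.1 fusions per subunit remain free, and any carryover would count towards total protein. However, a particle of roughly 12 MDa separates readily from a 37 kDa fusion by size exclusion, and leftovers would show as their own band. Glycans can affect migration and staining, but even true coupling of 80% or 100% would only move your answer to 5.7 or 6.4 µg.

I also considered whether tagging or crowding could spoil the RBD, since a misfolded domain would give the same gel shift and probably similar micrographs. That seems unlikely here. Your boundaries retain the domain's four disulfides, mammalian secretion favours correct folding, the C-terminus lies away from the receptor-binding motif, and the flexible linkers give it room. Twelve hours at 37 °C in PBS is also mild for this domain. ACE2 binding would confirm native presentation if you want to claim it, but would not change the mass delivered.

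Each cage subunit carries on average 0.9 fusions, giving 35 + (0.9 × 37) = 68.3 kDa of protein, of which 0.9 × 23 = 20.7 kDa is RBD. That is 30.3%, so report about 6.1 µg of RBD per 20 µg dose, or roughly 162 copies per particle. State that this is polypeptide mass excluding glycans, and that the 20 µg refers to the purified conjugate.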